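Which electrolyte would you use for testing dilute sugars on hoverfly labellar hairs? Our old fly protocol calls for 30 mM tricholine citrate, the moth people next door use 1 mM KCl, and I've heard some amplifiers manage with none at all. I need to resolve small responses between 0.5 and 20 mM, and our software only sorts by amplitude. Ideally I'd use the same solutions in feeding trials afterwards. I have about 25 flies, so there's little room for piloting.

I'd use 30 mM tricholine citrate. It suppresses the water cell in blowflies and Drosophila, and water spikes are your main obstacle to sorting weak sugar responses by amplitude. KCl at 1 mM leaves that cell active, so it's better only if the two spike sizes separate clearly. Omitting electrolyte also leaves it active and tends to give noisier contacts.

Check that this holds for hoverflies within your first two experimental animals. On the same hairs, test each electrolyte alone and with 5 mM sucrose, then finish with 100 mM sucrose. Keep tricholine if its blank is nearly silent and the sugar response survives. If it depresses that response, try 10 mM before falling back on KCl.

Run 0.5, 1, 2, 5, 10 and 20 mM upwards, using two-second contacts about two minutes apart and a blank at each end. Expel a little solution just before each contact, because evaporation quickly concentrates the tip.

For feeding, don't assume tricholine is neutral, since suppressing water taste could alter drinking. Split each sugar stock, adding electrolyte for recording and plain water for feeding. If the solutions must be identical, put tricholine in the control too. Either way, let the flies drink water to satiation first so thirst doesn't pass for sugar sensitivity, and reserve about ten intact flies for those trials.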